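When does a signal identify its source? An antibody sold for doubly phosphorylated myosin light chain also detects, on blots, a mutant carrying just one phosphate. It probably binds mainly that phosphate, which seldom occurs alone in native samples. Apparent specificity can thus depend on what a sample happens to contain.

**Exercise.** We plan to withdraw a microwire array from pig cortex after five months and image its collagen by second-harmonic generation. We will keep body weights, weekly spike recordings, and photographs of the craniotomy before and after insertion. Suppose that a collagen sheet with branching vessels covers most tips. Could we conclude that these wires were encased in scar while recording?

**Solution.** The inference names a tissue from one constituent, in a preparation that may bring in other sources. Collagen corresponds to the antibody signal, scar to the doubly phosphorylated protein, and normal pia to the unexpected mutant band. The resemblance is logical, and the remedy differs: the protein forms can be separated on gels, whereas the tissue needs an anatomical identifier.

On human arrays, pia can pull away during removal and cover tips that lay in cortex. If pig microwires behave similarly, we would overstate fibrosis, so the conclusion must wait.

Before cleaning, trace the vessels as seen facing the tips. Mirror them and align the wire positions with the pre-insertion photograph. Original pia should match, and fit worse when shifted or rotated. Then inspect those wires' recordings. Large spikes, late sessions included, support penetration followed by displacement of pia, while poor recordings leave failed penetration possible. Exclude matched tissue from the scar score and report unidentified tissue as unresolved.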